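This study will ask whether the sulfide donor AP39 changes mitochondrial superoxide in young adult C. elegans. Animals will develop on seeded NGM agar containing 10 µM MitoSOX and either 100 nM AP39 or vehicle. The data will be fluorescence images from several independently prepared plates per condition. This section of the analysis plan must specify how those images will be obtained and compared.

MitoSOX brightness can be compared between treatments only when the probe works equally well in each. That condition can fail with 100 µM sodium GYY4137, which can quench the dye on a shared plate. Our donor is AP39 at 100 nM, which shows no quenching under these conditions, so dosing and staining together is appropriate.

We will calculate concentrations over the whole plate volume and grow animals from L1 to young adulthood at 20 °C. They will then spend 1 hour on seeded, dye-free plates to clear the gut. The terminal pharyngeal bulb will be imaged with identical settings in both groups.

An analyst blind to treatment will outline each bulb, measure its mean intensity and subtract the image background. Values will be averaged within each plate, and plates will serve as replicates. We will report the ratio of treated to vehicle signal with a confidence interval. Any group that reads close to background will be confirmed by another method.

We will proceed with co-exposure and interpret a reduction in the usual way, as evidence of lower mitochondrial superoxide.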